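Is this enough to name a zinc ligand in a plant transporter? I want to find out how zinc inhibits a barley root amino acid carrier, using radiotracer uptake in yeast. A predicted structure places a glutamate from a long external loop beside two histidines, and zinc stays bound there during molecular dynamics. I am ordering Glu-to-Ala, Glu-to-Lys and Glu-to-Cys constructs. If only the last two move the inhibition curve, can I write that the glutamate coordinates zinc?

**Best answer:** No, that outcome would leave the contact open. In the human dopamine transporter in cultured cells, lysine and cysteine make zinc severalfold less potent at an alanine-tolerant loop position that is probably not a ligand. The pattern is established for one aspartate in that protein, so for an untested plant carrier, assume that modest shifts could mislead you too.

Resist explaining an unchanged alanine curve by saying that water replaces the glutamate, since that assumes the contact you are trying to prove. Your trajectory cannot prove it either. Long loops modelled without a template are unreliable, however steadily they hold the metal.

Here is how I would proceed.

1. Confirm that each construct reaches the yeast plasma membrane and transports without added zinc.
2. Titrate the mutants beside wild type, including a known-ligand mutant as soon as you have one. A starting range is 0–10 mM zinc chloride, added 5 minutes before the tracer.
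3. Subtract uptake by empty-vector cells and divide by each construct's zero-zinc value. Fit one or two components, separating the high-affinity effect from background inhibition. Compare both IC50 and maximal inhibition, and do not call the IC50 a Kd.
4. Check the geometry independently, since results with such mutants differ between labs. Look for a zinc-bound experimental structure and measure from the glutamate's carboxylate oxygens to the metal. About 2–2.5 Å would support contact despite the alanine result, as some proteins still bind zinc with a usual ligand missing. A much longer distance directs you to closer residues.
5. Widen the search. The first thing to try is alanine at other candidates, following up any that weaken or abolish the high-affinity component.

Those last two steps count most, because good curves alone do not identify contacts. With only a prediction in hand, describe the glutamate as unassigned, and add alanine mutants of both histidines and the neighbouring acidic residues to your order.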